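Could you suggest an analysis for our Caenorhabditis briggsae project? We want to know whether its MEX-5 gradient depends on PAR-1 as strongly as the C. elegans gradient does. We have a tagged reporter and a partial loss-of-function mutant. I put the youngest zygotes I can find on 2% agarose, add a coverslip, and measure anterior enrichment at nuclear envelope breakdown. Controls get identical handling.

A quick comparison could mistake a mounting effect for a species difference. Weakly polarizing zygotes squeezed while setting up polarity can behave erratically, even when controls cope. Let polarization happen inside the mother, then dissect, mount and stage immediately in transmitted light. In every strain, require that the maternal pronucleus had at least begun migrating at coverslip contact. Merely seeing both pronuclei is insufficient. Discard younger or doubtful embryos instead of waiting. The evidence is limited to one C. elegans mutant, so check whether early mounting changes your mean or scatter at nuclear envelope breakdown.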